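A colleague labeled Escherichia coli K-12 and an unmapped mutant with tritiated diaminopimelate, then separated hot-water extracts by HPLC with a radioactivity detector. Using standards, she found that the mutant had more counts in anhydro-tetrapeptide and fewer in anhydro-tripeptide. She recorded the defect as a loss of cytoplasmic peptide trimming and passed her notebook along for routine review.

Most people would first repeat the labeling, but the ambiguity would repeat too. These fragments carry whatever stems the wall held, so reduced periplasmic L,D-transpeptidation can mimic a missing cytoplasmic L,D-carboxypeptidase. She should measure UDP-MurNAc-tetrapeptide, whose buildup supports failed trimming. She should also digest the labeled sacculi with muramidase, since depleted tripeptide stems and 3-3 links implicate transpeptidation, although redundant enzymes may soften that signal. Finally, she should compare both strains with the importer gene ampG deleted. A cytoplasmic defect should then stop affecting anhydro-tetrapeptide. Meanwhile, her notebook should leave the defect unassigned.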